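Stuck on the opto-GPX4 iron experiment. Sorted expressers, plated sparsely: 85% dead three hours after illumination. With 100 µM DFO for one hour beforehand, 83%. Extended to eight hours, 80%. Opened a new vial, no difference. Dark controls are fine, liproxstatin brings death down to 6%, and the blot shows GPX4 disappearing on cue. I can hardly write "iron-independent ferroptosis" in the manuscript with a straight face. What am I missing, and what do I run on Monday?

You probably need a membrane-permeable chelator. DFO mainly binds extracellular iron, so after light-driven GPX4 loss it can block spread to neighbors yet leave triggered cells unprotected, despite hours of pretreatment. Your sparse expressers are all triggered directly, and especially sensitive. This varies between systems, so check on Monday:

- Compare DFO with permeable 2,2′-bipyridyl (100 µM), or alternatively ciclopirox (10 µM), added an hour ahead and kept in throughout. Include vehicle, liproxstatin and chelator-treated dark controls, and confirm GPX4 still disappears.
- Image death every 15 minutes to catch delays, at full illumination and at a dose giving half-maximal killing.
- Test DFO against a just-lethal RSL3 dose, and check chelation by calcein dequenching.
- Illuminate nonexpressers with sublethal RSL3, since medium riboflavin can drive photochemical peroxidation. If light worsens death, use riboflavin-free medium.

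Rescue or a clear delay, lost when the chelator is preloaded with iron, supports iron dependence even when DFO fails.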